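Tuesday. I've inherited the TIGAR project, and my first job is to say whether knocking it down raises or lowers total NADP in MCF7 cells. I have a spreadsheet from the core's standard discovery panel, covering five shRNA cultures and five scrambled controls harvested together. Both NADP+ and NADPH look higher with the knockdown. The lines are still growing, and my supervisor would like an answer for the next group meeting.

I can't call this an increase yet. If knockdown changes how much cofactor survives generic extraction, all five replicates could point the wrong way. I don't know how likely that is, so I'll test it. Today I'll see whether nicotinamide riboside and pentose phosphate intermediates fit, and plate fresh cells either way. I'll extract in cold acidified solvent, neutralize after three minutes to spare NADPH, and run targeted LC-MS that day with fresh curves for both forms. Provided spike recovery matches between lines, summed moles per protein will decide my answer.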